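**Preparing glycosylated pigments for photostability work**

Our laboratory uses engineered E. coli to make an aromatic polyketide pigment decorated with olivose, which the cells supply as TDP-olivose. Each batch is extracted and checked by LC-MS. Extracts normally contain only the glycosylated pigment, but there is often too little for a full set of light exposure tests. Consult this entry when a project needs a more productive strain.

Most newcomers boost the synthase first, but sugar genes can depress total output without leaving aglycone behind.

1. Grow a matched strain lacking sugar genes to reveal the original capacity.
2. Divide the producer's glycoside plus aglycone by the control's aglycone, using molarities because their masses differ.
3. If this falls far short of one, disable rmlC, wecDE and vioAB where present, since they divert olivose's precursor. Retain rmlA and rmlB, which provide it.
4. Verify titres in biological triplicate, because the roughly tenfold gain possible with desosamine macrolides may not transfer to pigments.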